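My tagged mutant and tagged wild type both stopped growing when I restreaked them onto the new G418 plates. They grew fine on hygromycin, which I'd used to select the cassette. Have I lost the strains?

Almost certainly not. Hygromycin resistance doesn't protect against G418, which needs a separate marker such as kanMX, so strains carrying only your hygromycin cassette should fail on those plates.

Go back to the hygromycin plates or your frozen stocks and restreak onto YPD, with or without hygromycin at your usual concentration, typically 200 to 300 µg/ml. You should have colonies in two or three days at their normal temperature. Plates kept in the fridge for a few weeks are usually fine. If the G418 plates are all you have, scrape the heaviest part of each streak onto plain YPD today, since some cells may have survived, and then recheck hygromycin resistance and the tag.

The only reason to look further is if a strain should also carry kanMX, for example if your mutant came from the deletion collection. In that case, streak it beside its untagged parent and a known kanMX strain on the new plates. If all three fail, remake the plates with 200 µg/ml G418. If only the tagged mutant fails, check the deletion by PCR, because MX cassettes share promoter and terminator sequences and the hygromycin marker can replace kanMX.

An integrated tag doesn't need continued selection, so plain YPD is fine from here. Freeze both strains in 15% glycerol at −80°C if you haven't already.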